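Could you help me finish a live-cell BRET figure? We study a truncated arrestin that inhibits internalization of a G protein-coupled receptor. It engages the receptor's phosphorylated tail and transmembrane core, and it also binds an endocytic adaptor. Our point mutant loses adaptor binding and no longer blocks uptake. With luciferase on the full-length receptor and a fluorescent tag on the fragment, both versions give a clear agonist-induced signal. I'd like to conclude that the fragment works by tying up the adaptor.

Your fragment engages both the tail and the core, and tail engagement alone can keep an arrestin close enough for BRET. The mutant could therefore have lost core binding while still giving a clear signal. Here is what I would do.

1. Put most of your effort into separating the contacts. Measure both fragments against intact receptor, receptor without the tail sites and receptor with a disrupted core docking surface. Match surface expression and donor-to-acceptor ratios, include a bystander control, and verify that the core variant is still phosphorylated. The unmutated fragment must give a signal on each variant, or that comparison is uninformative.
2. Keep the fragment boundaries and tags identical in the BRET and uptake assays. Selectivity in full-length arrestin would not establish selectivity in your truncation.
3. Disable the fragment's tail-binding and core-binding surfaces in turn, then measure uptake. This identifies any dispensable contact. Inhibition with one surface disabled can still come from the other, so it does not prove adaptor sequestration.
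4. Make shorter fragments and measure receptor association, adaptor binding and inhibition for each. One that inhibits without the adaptor argues against simple titration, although your original fragment might still use it.
5. See whether a receptor lacking the suspected site escapes inhibition, using matched cells in which it still internalizes measurably. Also follow an unrelated cargo that needs this adaptor, since sequestration should affect it too.

Assign the effect to adaptor binding only if each receptor contact survives separately. If one fails, report that the mutation disrupts both adaptor binding and a receptor contact, and that either or both may be needed. For now, your legend can say that inhibition requires the residue. BRET depends on distance and orientation, so confirm any missing signal with an independent binding assay.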